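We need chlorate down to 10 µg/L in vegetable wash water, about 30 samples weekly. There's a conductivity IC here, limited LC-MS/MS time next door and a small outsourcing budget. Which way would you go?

I would run the weekly samples on your IC and use the LC-MS/MS for confirmation. Suppressed conductivity can reach 10 µg/L, and 30 samples is a manageable load. The uncertainty is the wash water itself, because chloride, nitrate and organic matter can obscure a small chlorate peak, so trial it first.

1. Use a high-capacity oxyhalide column, such as an AS19 with a hydroxide gradient of roughly 10 to 45 mM, or an AS23 with carbonate eluent. Start with a 200 to 250 µL loop on a 4 mm column and calibrate from 2.5 to 200 µg/L.
2. Add 50 mg/L ethylenediamine at collection to quench free chlorine, and keep samples cold and dark. Heavily chlorinated water may need more, so check the residual. If chlorine dioxide is used, sparge it out with nitrogen first.
3. Filter at 0.2 µm and fit a guard column. Pass coloured samples through a reversed-phase cartridge, checking its blank and recovery.
4. Spike your dirtiest waters at 10 µg/L, or near the native level if that is higher. Look for 80–120% recovery, replicate RSD below about 15% and clear separation from bromide and nitrate.
5. Compare about ten samples by LC-MS/MS. If they agree within about 20%, go ahead, with a blank, low check and matrix spike in every batch, and confirm doubtful or borderline results next door.

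If the IC fails on your real samples, make LC-MS/MS the routine method and negotiate one weekly batch. The EU QuPPe method is a good starting point, and oxygen-18 labelled chlorate as internal standard corrects for ion suppression. Outsourcing is best when you need accredited results or the project lasts only a few weeks. Otherwise, save that budget for occasional independent checks.

Screen a few samples before buying anything. Water dosed with hypochlorite often contains hundreds of µg/L of chlorate or more, in which case dilution and your existing column may be enough.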